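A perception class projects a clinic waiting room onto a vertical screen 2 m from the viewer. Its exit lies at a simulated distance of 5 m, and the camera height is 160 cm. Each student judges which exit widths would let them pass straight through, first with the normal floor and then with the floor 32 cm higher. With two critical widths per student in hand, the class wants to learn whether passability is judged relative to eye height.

Question 1. Why might 160 and 128 cm be the wrong divisors?

Answer. Both assume that eye level is seen at the vanishing point. Viewers can locate it considerably higher or lower, and it may move up when the floor does. The experienced reduction would then be under 32 cm, so genuine scaling could look like failure.

Question 2. How can the class obtain the heights actually experienced?

Answer. From the same position and posture, each student aligns a thin line with their perceived eye level while the exit stays 90 cm wide. They make eight settings per room, four from the top and four from the bottom, with rooms randomized and a blank screen as a bias check. If the mean lies h centimetres above that room's exit base on the screen, subjective eye height is h × 5/2.

Question 3. What belongs in the report?

Answer. It should give each critical width divided by both subjective and geometric eye height. Subjective scaling is only weakly established, so the class should check how much each ratio changes within students, with confidence intervals.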